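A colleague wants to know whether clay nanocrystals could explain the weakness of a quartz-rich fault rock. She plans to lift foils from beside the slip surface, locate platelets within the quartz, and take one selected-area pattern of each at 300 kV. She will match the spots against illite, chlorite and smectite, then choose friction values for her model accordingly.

The step I would change is indexing a single immediate pattern. Quartz above or below a platelet contributes reflections and double diffraction, either of which could be assigned to the clay.

Waiting under the beam is worth testing. In foils of a chert, quartz has been reported to stop interfering at 200 or 300 kV while enclosed greenalite and siderite still diffract. That does not establish anything for fault clays, which are often beam-sensitive and might fade first.

She should document the quartz deformation structures beforehand, because beam damage cannot be undone. Next she should choose a dispensable platelet whose low-dose pattern shows both quartz and recognizable clay spacings, and record a timed series at one tilt and flux. If quartz persists, she can repeat with the flux raised gradually.

Only the clay's own reflections matter, as double-diffraction spots disappear along with quartz. Fading that slight retilting cannot restore, altered or new spacings, or quartz that never clears all mean failure.

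If the clay survives as the quartz turns diffuse, she should index patterns taken at about that dose. Otherwise, she should use low-dose nanobeam diffraction on platelets that cross the whole foil.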